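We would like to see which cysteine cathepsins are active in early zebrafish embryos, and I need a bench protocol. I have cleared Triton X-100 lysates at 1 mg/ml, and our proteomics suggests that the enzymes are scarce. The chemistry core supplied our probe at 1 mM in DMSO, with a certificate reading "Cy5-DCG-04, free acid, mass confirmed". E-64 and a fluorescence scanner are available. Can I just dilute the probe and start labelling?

Yes, you can dilute it and begin. Lysates with little protease can give many nonspecific bands when they are labelled with the usual ethyl ester of Cy5-DCG-04, which is why that form is worth hydrolysing beforehand. Your certificate shows that you already have the free acid. Treating it with NaOH would gain nothing and could harm the epoxide or dye.

1. Adjust the lysate to pH 5.5 with 50 mM sodium acetate and add DTT to 2 mM. These enzymes generally work well in mildly acidic conditions and need a reduced catalytic cysteine.
2. Divide each sample into two 50 µl portions containing equal amounts of protein. Give one 10 µM E-64 and the other the same volume of solvent, then wait 30 minutes. The inhibitor occupies the active sites that the probe would otherwise label.
3. Mix 1 µl of probe stock with 9 µl DMSO to make a 100 µM working solution, and shield it from light.
4. Add 0.5 µl of this solution to every tube, giving 1 µM probe. Incubate for one hour at room temperature in the dark.
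5. End the reaction by adding reducing SDS sample buffer and heating. Load each pair in neighbouring lanes, run the gel and scan in the Cy5 channel without saturating the signal.
6. Stain the gel for total protein, so that uneven loading is not mistaken for inhibition.
7. Score a band as an active cysteine protease only if E-64 competes it away. Even the acid can leave some background, so this comparison still matters.

If the competed bands are weak, try a series of labelling times and keep the one with the best ratio of competed signal to background. Adding more probe may simply brighten the background. Band size alone will not establish which cathepsin you have, so confirm identities by mass spectrometry or gene deletion.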